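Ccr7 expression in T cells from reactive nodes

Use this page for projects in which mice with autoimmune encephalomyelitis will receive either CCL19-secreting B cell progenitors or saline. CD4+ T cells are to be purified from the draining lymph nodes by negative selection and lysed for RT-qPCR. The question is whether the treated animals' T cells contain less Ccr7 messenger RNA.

1. Identify the readout. In inflamed mouse nodes given extra CCL19, bound ligand dims CCR7 antibody staining. Labs differ on this, so flow comparisons need checking with and without an acid wash. Your assay measures RNA, and neither covering nor internalizing the protein hides its transcript.
2. Extract RNA directly, including the usual no-reverse-transcriptase controls to reveal genomic DNA.
3. Normalize to stable reference genes, because RNA input varies.
4. Compare ΔCt values with the mouse as the replicate, and report a higher ΔCt in treated animals as less Ccr7 transcript.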